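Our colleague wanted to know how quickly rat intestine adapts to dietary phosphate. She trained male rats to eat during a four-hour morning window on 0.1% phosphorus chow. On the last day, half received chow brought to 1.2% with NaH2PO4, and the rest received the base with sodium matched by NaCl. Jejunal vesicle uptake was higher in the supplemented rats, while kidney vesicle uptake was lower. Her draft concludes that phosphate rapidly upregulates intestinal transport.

Data like these come from a meal that changes two things together. Her supplement acidifies the chow and supplies roughly 280 mmol of acid per kilogram at blood pH. The NaCl chow carries no such load. The renal response is as expected, but it cannot identify what moved intestinal uptake.

She should make a pH-matched diet, starting with 41.3 g K2HPO4 and 17.7 g NaH2PO4 per kilogram for pH 7.2. She should measure every finished chow, including the base, in identical water slurries and adjust the blend and base until they agree. The blend brings nearly 2% potassium, so cations need balancing. Urine pH and blood bicarbonate will show whether acid loads still differ.

Next, she should feed the base, the original chow and the blend concurrently, keeping sampling times identical and weighing what is eaten. A rise with both supplements supports phosphate, but a rise confined to her original chow points to its formulation. The increase may well vanish with matching. Evidence is limited and mixed, however, so she needs this check before blaming either acid or phosphate.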